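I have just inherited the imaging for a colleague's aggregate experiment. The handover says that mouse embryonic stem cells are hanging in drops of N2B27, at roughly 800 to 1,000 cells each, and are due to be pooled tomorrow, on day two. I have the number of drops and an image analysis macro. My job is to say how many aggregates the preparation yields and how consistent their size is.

If I simply equated aggregates with drops, I would predict too few, too large and too alike. My instinct comes from serum/LIF drops and from N2B27 in round-bottomed wells, and neither matches both this medium and this vessel. Here I should expect several aggregates of assorted sizes in a drop.

How many? The evidence is sparse and descriptive, so I need to look before pooling erases the answer. I'll photograph about ten intact drops tomorrow and take their mean count, k. My forecast is then drops × k × recovered fraction, and average founding cell number is at most cells per drop divided by k.

The macro worries me too. If it rejects small aggregates as debris, it will manufacture consistency. I'll reset its cutoff from my photographs and pick magnification and field count from them as well.

I'll hand back per-drop counts and every diameter. Should the pool fall well under my forecast, I'll check for fusion, handling loss and overfiltering. If my colleague needs uniformity, I'll suggest non-adherent round-bottomed wells next time.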